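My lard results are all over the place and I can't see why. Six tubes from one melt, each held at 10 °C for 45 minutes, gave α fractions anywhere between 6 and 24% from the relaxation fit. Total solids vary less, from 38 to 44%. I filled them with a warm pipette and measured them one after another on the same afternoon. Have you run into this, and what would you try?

My best bet is timing, since α in lard is transient and tubes cooled together but read in turn have different ages. Plot α against measurement order. A trend points to timing or a cooling melt.

Next time, remelt the filled tubes at 80 °C for 15 minutes to erase any seeds from pipetting, hold at 60 °C, then stagger them into a stirred 10 °C bath. Use equal fills and read each immediately at exactly 45 minutes, with the probe at 10 °C if possible.

The fit may also be trading α against β′. With one function per form, α can absorb β′ signal, so even steady values may be too high. Read one tube five times after a night at 10 °C, returning it between readings. If α still jumps or stays high, add scans and a CPMG echo train, restrict α to a narrow range, and allow several β′ and semisolid components. Check those ranges for lard against diffraction. If only fresh tubes scatter, suspect variable nucleation and average replicates.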